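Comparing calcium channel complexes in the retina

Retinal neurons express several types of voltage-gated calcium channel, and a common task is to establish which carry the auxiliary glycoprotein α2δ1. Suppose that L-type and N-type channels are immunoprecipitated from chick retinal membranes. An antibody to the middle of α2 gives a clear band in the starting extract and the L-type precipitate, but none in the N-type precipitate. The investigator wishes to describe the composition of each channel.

Probe replicate blots of both reduced precipitates for the α2 N terminus and for δ1, using antibodies that recognize the chick protein. Include input and control IgG precipitate on each. Accept association when both signals reproducibly exceed IgG, and report none detectable only when all probes fail despite good channel recovery. One antibody is insufficient because channels may carry differently modified pools, some of which it misses even when the input stains well. Evidence for this is sparse and glycosylation is an unproven cause, but comparing the blots tests your own material.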